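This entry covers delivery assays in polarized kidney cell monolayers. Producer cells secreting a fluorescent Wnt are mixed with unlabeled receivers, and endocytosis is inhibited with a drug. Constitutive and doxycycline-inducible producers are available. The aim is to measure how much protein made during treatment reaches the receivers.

1. Start expression and inhibition together. In Dynamin-blocked fly wing discs, constitutive cholesterol-modified Hedgehog-GFP forms puncta and a basal membrane deposit (old or excess protein, I suspect), while newly induced protein is mainly punctate, without a visible deposit.
2. Include uninduced and drug-free wells to establish background and normal delivery.
3. Image the whole cell height every 0.5 µm, since basal planes miss higher puncta.
4. Compare basal signal in several identically treated and imaged monolayers per producer type, as kidney cells could behave differently from discs.
5. Report delivery from the complete induced stacks.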